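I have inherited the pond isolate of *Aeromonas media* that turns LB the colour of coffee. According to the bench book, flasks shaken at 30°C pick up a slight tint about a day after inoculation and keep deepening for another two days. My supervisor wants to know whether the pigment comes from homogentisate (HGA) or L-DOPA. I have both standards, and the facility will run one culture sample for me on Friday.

If I handed over Friday's darkest flask, I could easily report "no HGA" for a strain that makes plenty. A half-darkened flask is no safe compromise. The free precursor can all but vanish within about half a day of the first colour, probably through oxidation, while the products keep polymerizing and deepening the brown. I might then be left with an L-DOPA peak, which even colourless *Aeromonas* can give.

So my one sample comes out at the first visible tint. I will inoculate early on Tuesday and start checking early on Wednesday against sterile LB, reading filtered supernatant at 400 nm if unsure. Going much earlier could also miss the peak, so the colour will decide the hour.

I will immediately pellet the cells, add 100 µL of glacial acetic acid per mL of supernatant, respin, and keep it at −20°C until Friday. I will request detection at 290 nm for HGA and 260–280 nm for L-DOPA.

The exact peak time is poorly established, so I will also freeze samples every 6 h around onset in case a follow-up is needed.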